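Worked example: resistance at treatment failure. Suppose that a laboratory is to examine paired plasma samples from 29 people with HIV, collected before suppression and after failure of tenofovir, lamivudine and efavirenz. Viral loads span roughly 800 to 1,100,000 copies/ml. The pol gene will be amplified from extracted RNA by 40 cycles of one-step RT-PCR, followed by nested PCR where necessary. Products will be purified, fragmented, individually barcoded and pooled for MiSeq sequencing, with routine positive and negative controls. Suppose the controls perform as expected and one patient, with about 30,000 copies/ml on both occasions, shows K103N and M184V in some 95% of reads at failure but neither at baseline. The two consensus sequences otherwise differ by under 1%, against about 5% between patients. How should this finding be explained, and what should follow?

Your read percentages measure the makeup of amplified cDNA, so start with how faithfully that represents the plasma virus. With few starting templates, extensive PCR can turn one unusual genome into an apparent majority. At 30,000 copies/ml, though, ordinary extraction volumes should supply roughly hundreds to thousands of templates. Sampling could distort minor variants, especially in your 800-copy specimens, but neither sampling nor polymerase error plausibly produces these two particular mutations at 95% here.

Could the signal belong to someone else? Without resistance in this patient, you would expect wild-type codons with a small background of errors and misassigned barcodes. A swap or overwhelming amplicon carryover could give 95%, but would bring the other person's sequence with it. Divergence under 1%, against about 5% between patients, together with clean controls, argues strongly against that and against superinfection.

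What could be hidden is a resistant minority at baseline, below your calling threshold of perhaps 1% or a few percent. You therefore cannot say whether the mutations arose during treatment or expanded from rare existing variants, but either route involves selection by the drugs.

The explanation is acquired resistance in the patient's own virus. K103N confers high-level efavirenz and nevirapine resistance, and M184V confers high-level lamivudine and emtricitabine resistance while somewhat increasing tenofovir susceptibility. Report this to the treating clinician, with the rest of the genotype, particularly K65R and K70E. Efavirenz should be replaced, usually by dolutegravir with two nucleoside or nucleotide analogues, or by boosted darunavir where that is unsuitable. Tenofovir and lamivudine can often be retained, and hepatitis B status should be checked before withdrawing them. Add adherence support, review drug interactions, and repeat the viral load in about one to three months.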